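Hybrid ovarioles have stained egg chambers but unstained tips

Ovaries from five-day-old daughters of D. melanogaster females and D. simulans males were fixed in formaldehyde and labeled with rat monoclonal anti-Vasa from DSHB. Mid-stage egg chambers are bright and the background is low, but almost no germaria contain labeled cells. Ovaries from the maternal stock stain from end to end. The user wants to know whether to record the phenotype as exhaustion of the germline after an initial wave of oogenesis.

Those tips may still hold germ cells. This monoclonal does not recognize simulans Vasa, and melanogaster Vasa can remain undetectable in hybrids until after stage 3. Bright older chambers therefore cannot validate a dark germarium.

Stain sibling ovaries with an anti-Vasa that you have shown to label germaria of both parental species, and score occupancy from that signal. Include the monoclonal in another channel, since the delay has not been established across strains. Until then, record the tips as "lacking detectable melanogaster Vasa" and make no claim of germline exhaustion.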